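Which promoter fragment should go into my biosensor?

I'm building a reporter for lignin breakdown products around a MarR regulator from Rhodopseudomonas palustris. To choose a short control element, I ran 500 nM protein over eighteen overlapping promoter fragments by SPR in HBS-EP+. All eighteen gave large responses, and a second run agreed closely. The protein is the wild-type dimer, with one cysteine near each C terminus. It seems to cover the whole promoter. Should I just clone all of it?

Test for oxidation first. One cysteine per subunit is enough to join dimers through disulfides, and your buffer has no reductant. Since SPR detects mass, these assemblies can make every fragment look positive, quite reproducibly. Dilution, salt and competitor DNA won't break a disulfide, so leave those for later.

**The key experiment is to pre-reduce your protein and rerun with fresh 1 mM DTT in both running and dilution buffers, changing nothing else.** If only a few fragments stay positive, oxidation was probably hiding the site. Then map it as follows.

1. Purify future batches with 1 mM TCEP, but don't count on it once diluted. Work in 10 mM HEPES at pH 7.4, 150 mM NaCl, 3 mM EDTA, 0.05% Tween 20 and fresh 1 mM DTT.
2. Inject 10, 100 and 1,000 nM protein, and include unrelated DNA. Occupancy at concentration C is C/(C + KD), so low concentrations alone can miss a weak site.
3. Calculate Rmax = captured DNA response × (dimer mass/probe mass) × 0.78. Express each late-injection, reference-subtracted response as 100 × response/Rmax. Values far beyond 100% suggest multimers or several sites.
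4. Shorten and align the positive fragments to define your element.

Also examine reduced, untreated and peroxide-treated protein by mass photometry or nonreducing SDS-PAGE, looking for larger species that vanish on reduction. If reductant makes no difference, turn to electrostatic binding, aggregation and sticking to the chip.

This advice rests on a single protein, and multimers on the chip were inferred. Some MarR proteins instead let go of DNA when oxidized, so compare both states. Nor would high oxidized signals prove tighter binding or redox sensing in your cells. To test regulation, measure target transcripts after oxidant treatment and in a cysteine-to-serine mutant, checking that the mutant still binds DNA.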